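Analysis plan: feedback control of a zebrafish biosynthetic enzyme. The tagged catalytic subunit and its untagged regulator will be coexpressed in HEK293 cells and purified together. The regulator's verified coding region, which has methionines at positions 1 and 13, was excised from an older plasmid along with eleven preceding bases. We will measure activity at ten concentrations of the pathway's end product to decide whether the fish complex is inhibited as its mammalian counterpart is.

First, reclone the regulator without the eleven inherited bases, keeping residue 2 unchanged. Such leftovers can make a shortened subunit predominate, one that copurifies normally yet no longer regulates. Also build a control starting at methionine 13. On a gel resolving 1.3 kDa, require one regulator band above that control. Compare specific activity and inhibition for enzyme alone, intact complex and truncated complex. If all three agree, check the N-terminus by mass spectrometry before reporting no feedback. Evidence for this effect is limited and many leaders are harmless, but removal is cheap.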